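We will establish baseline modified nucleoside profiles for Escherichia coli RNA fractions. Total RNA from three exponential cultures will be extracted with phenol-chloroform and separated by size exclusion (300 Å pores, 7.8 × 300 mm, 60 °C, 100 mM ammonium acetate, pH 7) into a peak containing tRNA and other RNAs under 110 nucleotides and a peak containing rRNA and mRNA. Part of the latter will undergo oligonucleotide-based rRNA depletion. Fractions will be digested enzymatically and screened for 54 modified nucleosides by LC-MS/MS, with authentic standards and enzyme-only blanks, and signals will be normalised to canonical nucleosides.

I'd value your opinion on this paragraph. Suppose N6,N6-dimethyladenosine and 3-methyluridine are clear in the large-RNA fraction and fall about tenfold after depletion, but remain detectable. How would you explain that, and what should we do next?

Both nucleosides are established marks of E. coli 16S rRNA, with two N6,N6-dimethyladenosines at positions 1518 and 1519 and one 3-methyluridine at 1498. If this study ended in a wrong claim, the likeliest route would be treating the depleted fraction as pure mRNA. Standards and enzyme blanks would look perfect, because neither shows which RNA a nucleoside came from.

The amount of carryover needed is small. The large fraction starts at roughly 95% rRNA, and because you normalise to canonical nucleosides, a tenfold fall means that about a tenth of the remaining RNA is still rRNA. That corresponds to roughly 99.5% removal, an entirely ordinary result for a successful depletion. The parallel fall in two marks from the same molecule fits this well.

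Their position matters a little, since all three residues lie near the 16S 3′ end. Fragments from that region could escape the probes, so these marks might misstate total rRNA carryover, although their source would still be rRNA. Misassigned isomers, such as 5-methyluridine for 3-methyluridine, are less worrying. Retention times matched to your standards should distinguish them, and interference would hardly make both signals fall together.

I would therefore read the remaining signals as residual 16S rRNA, with no evidence here for either modification in mRNA. Next, measure rRNA before and after depletion by sequencing or RT-qPCR, covering 23S and several 16S regions. Include an amplicon near the 3′ end, but keep it and its priming site upstream of the modified residues, which impede reverse transcription. Then deplete an aliquot again and check that both marks fall with the remaining 16S, keeping their roughly 2:1 molar ratio after calibration. In the paragraph, call this fraction "rRNA-depleted" and report its residual rRNA content. Only a reproducible excess over that contribution would justify looking for mRNA sites.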